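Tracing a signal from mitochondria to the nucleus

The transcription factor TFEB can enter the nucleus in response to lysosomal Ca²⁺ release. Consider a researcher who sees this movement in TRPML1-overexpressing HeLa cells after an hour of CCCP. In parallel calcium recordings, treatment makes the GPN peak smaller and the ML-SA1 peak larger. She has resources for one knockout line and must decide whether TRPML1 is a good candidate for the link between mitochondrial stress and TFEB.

TRPML1 is a strong candidate. Dismissing it because the store has shrunk confuses content with release rate. GPN approximates content, while ML-SA1-evoked release depends on channel number, open probability and driving force multiplied together. Sustained oxidation raises open probability, letting Ca²⁺ escape between stimuli and amplifying the agonist response, even when channels are abundant. Divide each baseline-subtracted peak by its vehicle control. A GPN ratio under one beside an agonist ratio over one suggests tonic activity, which could drive TFEB. Verify that activity by endolysosomal patch clamp, then make the knockout.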